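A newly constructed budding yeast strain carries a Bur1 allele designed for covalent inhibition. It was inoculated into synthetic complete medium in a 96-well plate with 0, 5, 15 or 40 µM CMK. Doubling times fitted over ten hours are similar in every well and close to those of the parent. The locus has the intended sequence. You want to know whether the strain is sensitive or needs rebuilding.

**Likely cause:** Inhibition may have faded. In liquid, substrate phosphorylation drops quickly but can partly return within one cell cycle, around 60–90 minutes. A ten-hour fit then misses the response, even at high doses.

**Remedy:** Retest on agar, where CMK can block growth for days. Pour YPD plates with 10 µM CMK and controls with 0.1% DMSO. Spot density-matched, threefold dilutions of the strain and its parent, going far enough to resolve individual colonies. Grow them for two to three days at 30°C. Keep the strain if it grows on DMSO but barely or not at all on CMK, while the parent is indifferent. Vary the concentration in the plates if the difference is slight.

**For liquid work:** Add 20 µM CMK during log phase and compare Rpb1 linker phosphorylation at zero and 15 minutes. For longer exposures, try dosing both strains again every 20–30 minutes, with confirmation by immunoblot.

**Limits:** Not every lab sees the same behavior. Sample through 90 minutes to establish your own strain's window.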